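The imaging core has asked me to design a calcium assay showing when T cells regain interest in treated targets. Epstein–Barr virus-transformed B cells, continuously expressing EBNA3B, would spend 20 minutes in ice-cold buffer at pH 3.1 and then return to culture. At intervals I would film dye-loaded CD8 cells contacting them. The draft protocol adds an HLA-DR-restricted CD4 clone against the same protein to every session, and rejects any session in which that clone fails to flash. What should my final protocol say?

I have to change the rejection rule. In these transformed B cells, this acid exposure removes T cell-detectable epitopes from MHC class II as well as class I, and the cells live to present again. Filming calcium will not restore a missing epitope. The rule would throw away my earliest sessions precisely because the treatment had worked. I should follow both clones as recovery measurements, using untreated targets to show that the dye, microscope and T cells work.

1. I will wash the B cells in phosphate-buffered saline and reserve a mock-treated portion.
2. I will gently resuspend the rest in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice.
3. I will neutralise with excess medium, wash several times and assess health with a viability dye.
4. I will image one sample immediately, keeping the recording short because living targets replenish their display.
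5. I will reculture the remainder beside the mock-treated cells and image both over several days.
6. For each clone, I will score the fraction of contacts that produce a flash, using antigen-negative targets to set background.

A quiet CD4 channel with treated targets is then interpretable, provided the same clone responds to mock-treated ones.

The core manager may well ask, "What is the acid actually doing to class II, and does your design hang on that?"

I would answer that the cause is unsettled. The peptide might come off, or the complexes or other surface molecules that T cells need might be disrupted. In either case the CD4 response cannot be my unaffected control, and in either case I can time its return. I will describe the result as recovery of recognition, and accept or reject sessions using the mock-treated targets.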